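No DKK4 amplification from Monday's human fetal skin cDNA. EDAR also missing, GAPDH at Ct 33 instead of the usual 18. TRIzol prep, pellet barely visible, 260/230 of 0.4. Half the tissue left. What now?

The RNA prep most likely failed, so this says nothing about DKK4. A 15-cycle shift means roughly 30,000-fold less amplifiable template, probably from poor recovery plus guanidine or phenol carryover.

1. Keep the remaining tissue at -80°C while you test Monday's cDNA neat and at 1:10, alongside known good cDNA. An earlier Ct after dilution means inhibition, while a failed control implicates the qPCR reagents.

2. Measure the RNA by Qubit, since phenol inflates NanoDrop readings. If there is a useful amount, clean it on a column, check integrity and repeat the reverse transcription beside good control RNA.

3. If little remains or it is degraded, rehearse on mouse skin, then extract part of your tissue. Pulverise it frozen and homogenise thoroughly in 1 ml TRIzol, because skin resists lysis.

4. Add 200 µl chloroform, spin and purify the aqueous phase on a low-input column with DNase, eluting in about 15 µl. Alternatively, precipitate with isopropanol and 10 µg glycogen, then wash twice with 75% ethanol.

5. Retry DKK4 and EDAR once GAPDH is near 18 to 20 at your usual input.

If the second prep is degraded while the mouse control is fine, suspect collection delay or storage, and have the next specimen snap-frozen immediately.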